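Something well wrapped can seem unresponsive simply because the treatment never reaches it. I've read of two likely examples. A water-soluble form of the inhibitor dorsomorphin reportedly disturbs zebrafish development much less when embryos keep their egg envelope, which probably obstructs it. The inhibited pathway then looks unimportant.

Similarly, some coarse cellulose powders remain partly undissolved after the customary hour in strong acid, probably because it soaks in slowly. Their glucose content reads low, and milling with a longer soak recovers more.

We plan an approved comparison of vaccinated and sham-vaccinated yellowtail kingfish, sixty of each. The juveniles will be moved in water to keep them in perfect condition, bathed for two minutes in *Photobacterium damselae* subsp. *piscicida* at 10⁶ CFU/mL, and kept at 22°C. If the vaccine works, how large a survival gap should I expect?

Here is another short exposure of a covered target, so I expect a muted response. Our bacteria stand where the drug and acid did, with skin and mucus probably keeping them out. Most controls will survive, and the gap may be too small to detect.

Intact kingfish show low, inconsistent mortality even at 10⁷ CFU/mL, so a stronger bath is a poor bet. What makes mortality rise with dose is a 1–2 mm tail cut, made under anesthesia just before dipping. I'll get that approved, noting that it bypasses any protection in the skin, and pilot cut fish for 60–80% mortality. Then I'll cut both groups blind to treatment and mix the marked fish equally in each tank. Spread to uninjured tankmates is rare, but cut fish may be more susceptible, so I'll keep cut, sterile-bath controls both there and on separate water.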